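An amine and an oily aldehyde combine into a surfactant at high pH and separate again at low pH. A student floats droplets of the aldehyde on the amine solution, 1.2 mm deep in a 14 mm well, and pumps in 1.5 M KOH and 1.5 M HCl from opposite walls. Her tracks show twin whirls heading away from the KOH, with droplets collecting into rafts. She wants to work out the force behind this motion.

Each track sums the responses to every force present. Consider a layer of depth h, width L and viscosity μ, with a no-slip floor and no net flux.

A tension difference imposes surface stress Δγ/L. Balancing this against viscosity gives a parabolic profile with surface speed Δγh/(4μL).

The feeds also impose a density difference, whose hydrostatic pressure gradient varies with depth. Solving μu‴ = gΔρ/L with a stress-free surface gives a cubic profile with surface speed Δρgh³/(48μL).

For Δρ near 50 kg/m³, that is about 1 mm/s before dilution. The second term contains no surfactant, so whirls can exist without it. Direction cannot separate the terms, because a round well with two dense feeds is more complicated than this single cell.

It follows that she must remove the surfactant while retaining the feeds. She should omit the amine, then replace the aldehyde with inert oil, holding depth and pumping constant. Scoring whirls, speeds and rafts separately shows which need the product, and possibly only rafts will. Surviving whirls suggest buoyancy, which she can test by equalising feed and bath densities and looking for slowing.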